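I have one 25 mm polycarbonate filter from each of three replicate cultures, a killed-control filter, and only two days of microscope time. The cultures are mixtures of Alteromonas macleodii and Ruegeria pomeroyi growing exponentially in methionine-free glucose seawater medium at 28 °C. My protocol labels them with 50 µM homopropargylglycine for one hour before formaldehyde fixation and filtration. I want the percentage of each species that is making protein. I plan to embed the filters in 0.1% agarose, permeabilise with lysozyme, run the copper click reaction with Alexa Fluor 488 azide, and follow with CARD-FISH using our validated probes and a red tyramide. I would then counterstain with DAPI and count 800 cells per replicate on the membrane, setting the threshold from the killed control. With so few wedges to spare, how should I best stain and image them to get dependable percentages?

Your cells are growing exponentially with no added methionine to compete with the homopropargylglycine, so I expect an hour at 50 µM to label most of them brightly. That matters because the main objection to counting on polycarbonate is that membrane background can swamp faint cells. It is a serious worry with starved cells from the sea, but much less so with yours. Transferring them to glass would cost time and could lose one species more than the other.

Now think about what else could make a cell green. Dye sticking to cells or agarose, natural fluorescence and any spill from the red tyramide should all appear in the killed control, assuming it was killed before labelling and goes through the same staining. Those signals can differ between species, though, so a single pooled threshold could favour one of them.

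Could an active cell look dark? The agarose should hold cells through the washes, and such a thin gel is little barrier to the click reagents. The dye is covalently attached, and Alexa Fluor 488 should survive the later CARD-FISH steps well enough for a signal this strong. Copper can damage RNA, but the usual protective ligand and tyramide amplification make lost identification unlikely in ribosome-rich cells. I see no reason to reverse your order.

With one tyramide colour, each species needs its own wedge. That means two from each filter and eight altogether, leaving most of each membrane in reserve. If you divide your 800 cells equally, the counting error for each species is at worst about five percentage points either way at 95% confidence, and smaller if nearly all are positive. The resulting 2,400 cells, plus controls, should fit into two days if you capture images and score them afterwards.

So go ahead with your sequence and count on the membrane, which I am fairly confident will give dependable percentages. Set each species' threshold from its own killed-control wedge, using the same exposure as for the samples.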